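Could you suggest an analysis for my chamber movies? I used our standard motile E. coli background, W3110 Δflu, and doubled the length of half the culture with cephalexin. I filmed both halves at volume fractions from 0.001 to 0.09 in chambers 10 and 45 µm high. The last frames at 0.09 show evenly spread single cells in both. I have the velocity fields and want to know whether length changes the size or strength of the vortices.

You can compare the two lengths directly. Cephalexin complicates such experiments when cells express Antigen 43, because elongation can then promote clumping. Your strain lacks flu, the gene for that adhesin, and your densest samples stay dispersed, so go ahead with the movies you have.

1. Pair short and long samples by chamber height and by volume fraction at the imaging position. Equal cell counts would give the long cells about twice the volume.
2. Take the Fourier transform ṽ(q) of each velocity field and compute E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with q the wavenumber and A the image area.
3. Locate the peak q* in the dense samples, and report π/q* as vortex size.
4. For strength, subtract the dilute value of E(q*) and plot the remainder against volume fraction.

I would expect height to govern vortex size, down to a floor of roughly 20 µm. Long cells may give weaker flow in the deep chamber, with little difference in the shallow one. Those expectations rest on limited evidence, so let your replicate cultures decide.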